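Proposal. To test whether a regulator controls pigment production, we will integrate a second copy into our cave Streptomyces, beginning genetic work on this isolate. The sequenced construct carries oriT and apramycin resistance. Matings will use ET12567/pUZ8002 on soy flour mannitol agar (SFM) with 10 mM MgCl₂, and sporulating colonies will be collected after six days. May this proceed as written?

Review. Whether the construct can be mobilized is no concern, since its oriT is verified. My reservation is that a recipe developed in other strains gets no alternative in this one. Close relatives can need different conditions for transfer, so a failure may say more about the recipe than the organism. Blank SFM plates here could even be misread as evidence that extra regulator is lethal.

The choice of agar can, for unknown reasons, separate no exconjugants from hundreds. That may not hold for this isolate, but please find out in the first round by running casein starch agar beside SFM, both with 10 mM MgCl₂. Cross each with your donor and with the methylating S17-1, which sometimes raises yields more than tenfold. Extend incubation to at least ten days, and retain late, shiny colonies that lack spores. They may be exconjugants, and should be restreaked under selection without added magnesium or calcium before PCR.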